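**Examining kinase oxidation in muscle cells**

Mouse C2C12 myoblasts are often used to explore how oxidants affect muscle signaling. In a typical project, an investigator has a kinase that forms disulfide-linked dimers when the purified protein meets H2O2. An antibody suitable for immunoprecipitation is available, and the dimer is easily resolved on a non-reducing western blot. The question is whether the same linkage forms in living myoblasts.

The usual approach is to add peroxide to cells in routine high-glucose DMEM, but a blank result may then reflect the medium. In HEK293T cells, p53 complexes are barely detectable after a bolus at 25 mM glucose, yet rival those induced by diamide after low-glucose culture. Greater NADPH supply for disulfide reduction is the suspected cause.

Therefore, grow parallel myoblast cultures at 5.6 and 25 mM glucose, and add peroxide in the respective growth medium. Prior culture matters, since a last-minute transfer to buffer fails to rescue p53 complexes. Pilot adaptation periods from overnight to several days. For each medium, include untreated cells and a diamide control, starting near 200 µM. Harvest early, block thiols with N-ethylmaleimide, lyse with iodoacetamide, and examine the immunoprecipitated kinase for a dimer that reductant converts to monomer.

Whether this kinase shares the glucose dependence must be established by that comparison. The precedent is narrow, involving tagged p53 in a single line, and 2-Cys peroxiredoxins and FOXO factors oxidize readily in high glucose. Report each outcome with its glucose concentration.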